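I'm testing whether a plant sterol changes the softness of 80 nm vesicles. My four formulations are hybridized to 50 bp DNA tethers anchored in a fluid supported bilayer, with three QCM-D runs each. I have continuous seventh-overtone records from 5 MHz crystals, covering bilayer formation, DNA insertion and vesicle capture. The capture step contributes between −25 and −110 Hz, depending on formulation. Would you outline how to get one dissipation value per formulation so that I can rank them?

The value to rank is the coefficient a in ΔD = a|Δf|^β, with a single β for all twelve runs.

Dividing ΔD by |Δf| would partly rank how much bound. For vesicles held above a surface, |Δf| follows coverage linearly, whereas hydrodynamic interactions make ΔD follow roughly its 0.85 power. Across your range, identical vesicles could differ by about 20% in endpoint ratio. The ratio also keeps climbing as coverage falls, so a straight-line intercept does not represent a lone vesicle. Save that extrapolation for directly adsorbed particles.

First, confirm that all runs share the buffer and frequency normalization. Reset Δf and ΔD to zero after DNA insertion, immediately before capture. Any bilayer or DNA signal left in will distort the fit.

Next, select each capture phase from the point where both signals stand clear of noise and drift up to the plateau. Average into bins along |Δf| so that the plateau gets no extra weight.

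Plot log ΔD against log |Δf| and fit the slopes freely. This check matters for you because your tethers can diffuse, and the exponent is not well established for mobile tethers. Adopt 0.85 if the lines are straight and agree with it, or another common value if they support one. If formulations have different slopes, drop the coefficients and compare ΔD at a shift they all reach, such as 20 Hz.

With β fixed, compute ln a as the mean of ln ΔD − β ln |Δf| for each run. Make sure that ΔD/|Δf|^β shows no trend with |Δf| and that a holds when every fit uses the same window below 25 Hz.

Finally, give each formulation's mean a and replicate spread, stating the exponent, units and range. Larger values mean greater dissipation for the same frequency shift. Attribute that to softness only if vesicle sizes and tether lengths match.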